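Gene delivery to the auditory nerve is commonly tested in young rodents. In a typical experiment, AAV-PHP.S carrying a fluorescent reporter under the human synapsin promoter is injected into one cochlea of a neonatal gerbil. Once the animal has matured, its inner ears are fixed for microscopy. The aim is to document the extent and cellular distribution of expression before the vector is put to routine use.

Specificity has to be measured, whatever the promoter. Under these conditions, expect the reporter in a majority of inner hair cells as well as in neurons. This expectation rests on limited gerbil evidence and may not hold for other doses or capsids.

The decisive choice is section orientation. A conventional thin section along the modiolar axis meets the sensory row end on, so an absence of labelled hair cells means little. Instead, slice the decalcified cochlea at right angles to that axis, about 220 µm thick. Such slices display a run of hair cells with the neurons that innervate them.

Take one slice from each turn and immunolabel the reporter, with calretinin to identify inner hair cells and parvalbumin to identify ganglion neurons. After clearing and confocal imaging, determine hair cell numbers per 100 µm and neuron numbers per unit volume. Hair cells more than two standard deviations above mean non-neural background count as expressing. For both populations, divide positive density by total density to obtain transduction, and by total density in untreated animals to obtain a yield that allows for cell loss.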